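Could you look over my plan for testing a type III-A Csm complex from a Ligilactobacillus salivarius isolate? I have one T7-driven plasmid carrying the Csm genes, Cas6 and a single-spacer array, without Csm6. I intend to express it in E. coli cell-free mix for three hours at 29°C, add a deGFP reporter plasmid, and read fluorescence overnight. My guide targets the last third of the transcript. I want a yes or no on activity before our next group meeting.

Giving the complex time to assemble is the usual approach, but here it could give you a false no. Without Csm6, three hours of pre-expression at 29°C can erase repression by L. salivarius Csm. The cause is unknown, and the evidence is limited to one guide in one extract, so start with everything added together and keep your schedule as a comparison.

1. Make several guides. Include early transcript sites without an anti-tag, meaning a target flank that pairs with the crRNA's repeat-derived tag. These can work where late or anti-tag sites fail. Also make a nontargeting guide, and a template-strand guide to check RNA specificity.

2. Add all plasmids at the start, which is the most important change. Use 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG.

3. Split each 12 µL reaction into two 5 µL wells. Read fluorescence for 16 hours at 29°C alongside a mix-only blank.

4. Calculate relative expression from the endpoints as (targeting − blank) / (nontargeting − blank). Values well below one indicate repression.

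5. Before accepting a negative, run your best candidate and the nontargeting guide both with simultaneous addition and with your three-hour wait. Do this in triplicate with one lot of mix.

6. Compare raw fluorescence as well as ratios. If the nontargeting signal collapses after the wait, first try a shorter wait or fresh mix.

7. If you see repression, add Csm-free and catalytically dead controls before attributing it to cleavage. An antisense effect or expression burden could also lower the signal.

If neither schedule works, report the question as open at your meeting. Try more guides and measure RNA cleavage directly before you call the complex inactive.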